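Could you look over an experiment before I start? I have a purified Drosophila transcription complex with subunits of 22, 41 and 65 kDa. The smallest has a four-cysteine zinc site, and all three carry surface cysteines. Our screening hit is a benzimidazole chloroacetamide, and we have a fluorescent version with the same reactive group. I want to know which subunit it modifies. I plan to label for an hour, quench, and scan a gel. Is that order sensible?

Keep your order: label, quench, then run the gel. Blocking thiols beforehand with N-ethylmaleimide matters for zinc-activated probes of the rabeprazole type, whose disulfide adducts can be stripped or moved by nearby cysteines. Your chloroacetamide makes a stable thioether, which stays on the residue it first reacts with. Blocking first could simply hide a free cysteine that is your real target.

1. Thaw the complex on ice and exchange it into 50 mM HEPES, 150 mM NaCl, pH 7.5, at about 0.2 mg/mL. Leave out thiol reductants, which consume probe, and chelators, which may disturb the zinc site.
2. Set up 20 µL reactions with 1, 5 and 25 µM probe as a starting range, plus a solvent-only tube. Keep DMSO equal throughout and at about 1% or less.
3. Prepare a matching set that receives a tenfold excess of the untagged hit for 30 minutes before the probe goes in.
4. Incubate for your planned hour at room temperature in the dark. Take an additional early sample at 15 minutes to see which band appears first.
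5. Stop the reactions with SDS sample buffer containing DTT at 50 mM final, and heat at 70 °C for 10 minutes. DTT mops up leftover probe and does not cleave this adduct.
6. Resolve the subunits, run free dye clear of the smallest band, and scan below detector saturation. Then stain the same gel to check identity and loading.

Look for a subunit that labels early, at low probe concentration, and dims when the untagged hit competes. Labelling of everything at the top dose usually reflects general cysteine reactivity.

A signal at 22 kDa would not by itself implicate the zinc ligands, because that chain has surface cysteines too. To locate the residue, digest the labelled protein, map the adduct by tandem mass spectrometry, and confirm it with a point mutant.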